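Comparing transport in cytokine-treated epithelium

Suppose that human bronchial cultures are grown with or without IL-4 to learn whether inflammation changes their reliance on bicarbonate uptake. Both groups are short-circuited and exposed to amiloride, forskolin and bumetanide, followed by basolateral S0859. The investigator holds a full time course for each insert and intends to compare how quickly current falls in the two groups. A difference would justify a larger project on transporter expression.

IL-4 increases calcium-activated chloride currents roughly tenfold, and S0859 appears to activate such a current briefly. The drug produces a small initial rise that withstands CFTR inhibition and is reduced by CaCCinh-A01. If IL-4 enlarges this rise, curves fitted from addition could suggest slower inhibition even with bicarbonate transport unchanged. Such enlargement is not established and must be checked.

For each growth condition separately, treat matched inserts with amiloride, CFTRinh-172, forskolin, bumetanide and S0859. Measure the height and length of the rise, then handle it in one of three ways.

- Exclude it by opening the fitting window after it ends.
- Suppress it with apical CaCCinh-A01, having shown in both groups that the rise disappears and CFTR current is preserved.
- Subtract that condition's baseline-corrected control, provided the control recovers to baseline. Some preparations show a sustained fall without CFTR, which subtraction would wrongly discard.

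Fit I(t) = I∞ + A·exp(−t/τ), with final current I∞ and amplitude A. Compare groups only when τ agrees across methods and starting points. Where the rise obscures most of the fall, base the decision on plateau inhibition.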